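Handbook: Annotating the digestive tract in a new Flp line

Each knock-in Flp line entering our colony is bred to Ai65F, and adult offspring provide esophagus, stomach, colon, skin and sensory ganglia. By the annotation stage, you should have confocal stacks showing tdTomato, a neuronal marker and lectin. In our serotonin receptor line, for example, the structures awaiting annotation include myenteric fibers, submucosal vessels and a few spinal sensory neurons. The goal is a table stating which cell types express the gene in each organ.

Red cells in these stacks arise by two routes. Flp can remove the stop cassette, permanently marking a cell and its descendants, or the reporter can be active without Flp. In Ai65F, the second route can label gut, bladder and tracheal vessels consistently, with protein that anti-DsRed recognizes. Copying every red structure into the table can therefore create a false vascular entry.

1. Collect the entire organ panel from mice carrying only Ai65F. Match reporter dosage, staining and microscope settings. Never skip this step or shorten the panel, because nearly clean skin says nothing about stomach.

2. Score each cell type in both genotypes, since Flp-dependent fibers can lie against Flp-independent vessels. While controls are pending, enter visceral vessels as "probable background." This default rests on sparse, qualitative evidence, so investigate them as driver-dependent if matched control vessels are dark.

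3. Strike shared labeling from the table and note that it appeared in mice lacking Flp. Use in situ hybridization if those cells matter, because background can conceal true expression.

4. Allow "possible developmental expression" only after showing Flp dependence. Leak and lineage history can both leave red cells with no adult transcript.

5. Validate every tissue by single-cell transcripts or agonist responses, including unlabeled cells so that misses are counted. Record predictive value as double positives divided by all labeled cells, and sensitivity as double positives divided by all assay-positive cells. One cross may find most expressing cells in one tissue and only a small minority in the next. Enter "not labeled" instead of "not expressed" wherever sensitivity is poor or unmeasured.

6. Follow up sparse labeling with a functional assay in intact tissue, because culture can alter responses. Also breed to a second reporter. If that is sparse too, suspect the driver, which may make too little Flp in weakly expressing cells. Two driver copies are a possible but unproven fix.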